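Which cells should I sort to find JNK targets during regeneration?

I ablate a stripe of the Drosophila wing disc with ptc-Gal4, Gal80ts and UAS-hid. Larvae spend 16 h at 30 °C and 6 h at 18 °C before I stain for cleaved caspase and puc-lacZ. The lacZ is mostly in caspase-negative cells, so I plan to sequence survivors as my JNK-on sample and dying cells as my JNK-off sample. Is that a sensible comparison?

Best answer: Your JNK-off sample may well have activated JNK. After such a long induction, cells are deep into apoptosis and lose puc-lacZ signal, so only survivors seem to respond. Before sorting, repeat the stain after 6 h at 30 °C and 6 h at 18 °C, alongside identically shifted discs lacking hid. Keep the recovery, because the reporter trails caspase activation by hours. Expect less killing, but labeling in both dying and surviving cells. If you see that, sorting by survival cannot give you JNK-on and JNK-off samples.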